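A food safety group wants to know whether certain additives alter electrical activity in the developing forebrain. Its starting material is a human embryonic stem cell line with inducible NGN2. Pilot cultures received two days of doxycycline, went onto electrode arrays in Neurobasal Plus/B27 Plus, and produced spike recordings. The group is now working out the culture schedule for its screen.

The schedule follows from what produces a spike record.

An additive's effect depends on the channels and receptors a neuron expresses, which depend partly on regional identity. Neurons from any region can spike, so the pilot cannot establish that identity.

NGN2 makes neurons quickly but supplies little forebrain instruction. Regional instruction should therefore come first. Give six days of 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, wash, and add 2 µg/mL doxycycline for two days.

Freshly induced neurons remain responsive to regional cues. Plus medium acts as a posterior cue, possibly through retinoids, although that is unproven. It raises HOXA1 and lowers TBR1 despite earlier patterning. Hence the decisive step is to **spend the first seven days after replating in standard Neurobasal with B27 lacking vitamin A.**

After that week, Plus barely shifts gene expression and supports strong firing, so switch then.

This reasoning rests on limited iPSC evidence. For the embryonic line, give sister wells immediate, delayed or no Plus, and compare FOXG1, TBR1 and HOXA1 two weeks after replating.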